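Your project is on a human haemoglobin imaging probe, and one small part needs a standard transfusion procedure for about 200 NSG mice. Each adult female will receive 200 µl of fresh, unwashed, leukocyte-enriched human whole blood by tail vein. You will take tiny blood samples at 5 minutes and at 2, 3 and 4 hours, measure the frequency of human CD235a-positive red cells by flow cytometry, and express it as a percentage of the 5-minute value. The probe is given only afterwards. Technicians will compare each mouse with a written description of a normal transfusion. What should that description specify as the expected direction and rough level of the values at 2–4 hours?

The dose contains roughly a billion human red cells, entering a mouse with about fifteen billion of its own. Complete mixing would give around 6% human cells, somewhat less if leukocyte enrichment lowers the haematocrit. Counting error is negligible at that frequency, and tiny bleeds remove both species proportionally, so neither should create a trend.

The tempting specification is a steady decline. NSG mice retain macrophages, which do remove human red cells. However, they lack antibodies and lytic complement, and their SIRPα binds human CD47 well. A billion cells is also a substantial load for the liver and spleen. Clearance should dominate by the following day, but need not dominate the first four hours.

The weak point is the denominator. Five minutes allows many circulations, so mixing is adequate, but it also allows many passes through lung and liver capillaries. Human red cells are about twice the volume of mouse cells, and here they arrive with human plasma, platelets and extra leukocytes. That combination favours aggregation, adhesion and temporary trapping. The reference sample therefore risks falling in a trough, with cells returning over the following hours. Expectations based on washed red cells would miss this.

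The size of that effect matters. If half to two-thirds of the dose is initially held up, and 70 to 80% is circulating later, the normalized value becomes 140 to 240% despite real destruction. Fluid shifts cannot cancel this, because the readout is a ratio of cells. A description demanding decline could thus reject properly transfused animals.

Specify a rise above the 5-minute value, to roughly 150–250% at 2–4 hours, consistent with early sequestration followed by release. State that values above 100% are expected and that the range is a guide, not a rejection limit. I am moderately confident of the direction and less sure of its size.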